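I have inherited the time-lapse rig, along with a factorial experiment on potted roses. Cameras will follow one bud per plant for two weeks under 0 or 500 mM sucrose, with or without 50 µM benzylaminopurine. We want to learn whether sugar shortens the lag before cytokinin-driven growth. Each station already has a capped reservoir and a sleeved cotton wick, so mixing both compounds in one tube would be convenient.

The wick suits the hormone, but I cannot trust it with this much sucrose. From about 300 mM, sugar can crystallize on the fibers despite a sleeve. The cameras would record underfed buds, and I might wrongly conclude that sugar adds nothing. Diluting it would abandon the dose we want to test.

I will therefore give each plant two feeds. Hormone or its vehicle goes through the wick. Sucrose, at 171 g/L, goes through the central stalk, or rachis, of the leaf beneath the filmed bud. I will leave only the two lowest leaflets and put the freshly cut tip straight into a filled 1.5 mL tube, clamped out of the camera's view. Refills must keep it covered. On day seven, I will remove another 0.5 cm and resubmerge it immediately to restore the absorbing surface.

Sucrose-free plants get the same cut and mannitol at matching osmolarity. Second-week delivery is poorly established, so I will compare tube weight losses with a plant-free tube and recut whenever uptake stalls.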